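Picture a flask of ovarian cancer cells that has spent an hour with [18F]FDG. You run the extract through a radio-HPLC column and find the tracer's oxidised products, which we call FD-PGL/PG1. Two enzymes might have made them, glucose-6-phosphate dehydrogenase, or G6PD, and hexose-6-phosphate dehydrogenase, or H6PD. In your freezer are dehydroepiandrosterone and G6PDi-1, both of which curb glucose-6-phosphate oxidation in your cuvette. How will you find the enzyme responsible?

Take the enzymes away, one at a time. Knock each down, wait about three days, blot for both, and give the living cells tracer. Expect the peak to shrink without G6PD and barely budge without H6PD.

Why not just use the drugs? Because either can send that peak upwards, and uptake with it! Your cuvette contained glucose-6-phosphate, which cannot tell you whether a fluorinated analogue's metabolism will rise or fall. So repeat that assay using FDG-6-phosphate, with and without each drug. Not every laboratory sees this pattern, so test it in your own cells.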